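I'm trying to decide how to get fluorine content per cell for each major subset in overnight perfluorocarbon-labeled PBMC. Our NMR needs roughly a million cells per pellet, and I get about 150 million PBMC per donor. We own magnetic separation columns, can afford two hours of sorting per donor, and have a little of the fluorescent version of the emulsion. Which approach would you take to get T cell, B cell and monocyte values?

I'd label whole PBMC, separate them magnetically, and run NMR on each fraction, but pilot monocyte recovery first. Labeling can sharply reduce CD14+ yield, possibly through sticking or CD14 internalization.

- After washing, take CD14, then CD19, then CD3 cells by positive selection. Expect roughly 3 to 8 million B cells and ample T cells, but budget for a twentieth of your unlabeled monocyte yield, probably under a million.
- Use low-attachment plates and harvest with cold PBS/EDTA, though neither guarantees recovery. If monocytes are merely CD14-dim, sort on CD33 and HLA-DR. If missing, pool donors or pilot labeling purified monocytes, whose uptake may differ.
- Count each final fraction, add a known trifluoroacetate reference, and divide fluorine atoms by cell number. Use all the B cells and at least 10 million T cells, since lymphocytes label weakly.
- Check purity by flow, because a few percent monocytes can dominate a lymphocyte signal.

Save remaining sorter time for cleaning up contaminated B cells. Use the fluorescent emulsion on a small aliquot to see whether uptake is uniform within each subset.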